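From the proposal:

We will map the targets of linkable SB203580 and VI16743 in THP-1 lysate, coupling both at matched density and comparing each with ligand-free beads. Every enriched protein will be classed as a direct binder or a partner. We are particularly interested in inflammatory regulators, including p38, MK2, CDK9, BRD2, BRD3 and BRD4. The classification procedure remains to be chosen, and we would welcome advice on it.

Review:

Unequal ligand loading would be the usual objection, but you have matched the densities.

The harder matter is that some candidates have both a familiar kinase partner and a small-molecule pocket of their own. Such proteins can reach a bead by either route, and an interaction database will only ever suggest the first. Sorting by known interactions would attach BRD4 to CDK9 and probably understate what both compounds bind.

Despite their different chemistry, both of your ligands enrich BRD2, BRD3 and BRD4 together. Binding at the bromodomains is the likely reason, although for these two compounds it rests on enrichment alone.

I suggest starting all three as "putative direct binders; indirect capture not excluded". Keep that label when CDK9 is recovered, and don't withdraw it because a chemist sees nothing resembling acetyl-lysine. Then budget for three independent titrations per bead type. Free ligand tests specificity only. A BET bromodomain inhibitor should displace proteins held by their bromodomains, while a selective CDK9 inhibitor should leave them in place. Reclassify BRD4 as a partner if its curve tracks CDK9 in that last series.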